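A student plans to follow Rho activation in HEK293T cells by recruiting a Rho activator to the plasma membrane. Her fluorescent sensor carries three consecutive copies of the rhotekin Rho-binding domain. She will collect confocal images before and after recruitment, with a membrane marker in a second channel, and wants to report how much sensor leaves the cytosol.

**Which detail matters most, given that the sensor contains repeats?**
The repeated domain comes from rhotekin. Three copies relocate reversibly in HEK293T cells.

**When do repeats call for a redesign?**
Two adjacent WASp CRIB domains put a Cdc42 sensor on the membrane before stimulation in HeLa cells expressing a recruitable Cdc42 activator. There, one CRIB on dimericTomato is the better choice.

**What should this student do?**
She should keep her three copies, exclude cells that change shape, and report 100 × (1 − after/before) from background-corrected cytosolic intensities.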